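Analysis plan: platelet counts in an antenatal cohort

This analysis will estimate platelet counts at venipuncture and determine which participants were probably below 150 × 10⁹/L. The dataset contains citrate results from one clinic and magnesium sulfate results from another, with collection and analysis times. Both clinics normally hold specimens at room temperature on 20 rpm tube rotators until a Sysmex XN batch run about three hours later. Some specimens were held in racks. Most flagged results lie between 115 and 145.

Specimens will first be classified by agitation, anticoagulant, delay and counting mode. Agitation is essential to this classification because continuous rotation clumps platelets in both tube types. It approximately doubles the three-hour citrate loss and removes the stability of magnesium sulfate. A general 10–20% allowance would therefore leave normal participants classified as low.

Citrate results will be multiplied by 1.1 where this has not already been done. Fresh counts will then be estimated as count / (1 − fractional loss), with these approximate allowances for fluorescence.

| Holding conditions | Citrate | Magnesium sulfate |
|---|---|---|
| Rotated for one hour | 0.15 | 0.10 |
| Rotated for two hours | 0.25 | 0.20 |
| Rotated for three hours | 0.30 | One third |
| Racked for three hours | 0.15 | Negligible |

For impedance after three hours of rotation, we will assume a third for citrate and a quarter for magnesium sulfate.

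Thus a dilution-corrected citrate fluorescence result of 126 after three hours of rotation suggests about 180 and will be classed as probably normal. A magnesium sulfate result of 126 from a rack will remain low. Citrate estimates may still fall about a tenth short of EDTA values.

Measured counts will always be reported, with estimates labeled approximate because individual losses vary widely. Final classification will require a fresh, promptly analyzed specimen regardless of smear findings, since small aggregates can escape routine criteria. Repeats will use EDTA, which rotation scarcely affects. Participants with EDTA-dependent clumping will have citrate counted immediately or magnesium sulfate kept upright and unagitated.

Evidence for the allowances is narrow, so we will check them in this population, treating EDTA-dependent clumping separately. Paired rotated and racked specimens will be counted twice at baseline, 15 minutes, and one, two and three hours. Change will be defined as 100 × (later − baseline) / baseline. A holding period will pass only if the 95% confidence interval for typical change is contained within ±4.5%. We will evaluate observed times individually, because a line through the origin understates early citrate loss.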